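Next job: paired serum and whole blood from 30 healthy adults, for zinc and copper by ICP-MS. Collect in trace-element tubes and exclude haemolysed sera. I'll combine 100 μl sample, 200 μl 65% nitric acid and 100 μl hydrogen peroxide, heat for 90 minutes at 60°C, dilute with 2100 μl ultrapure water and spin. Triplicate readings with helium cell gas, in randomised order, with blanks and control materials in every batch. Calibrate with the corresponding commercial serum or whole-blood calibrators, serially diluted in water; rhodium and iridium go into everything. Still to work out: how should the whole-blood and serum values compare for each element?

I'm comparing two different matrices, so I first want to know whether their errors could differ enough to distort the ratio. Ninety minutes at 60°C won't destroy all the organic material, and whole blood leaves more residue, iron and potassium than serum. That could change nebulisation and ionisation. Still, strong acid releases zinc and copper from proteins, the final dilution is 25-fold, and spinning removes debris. Helium reduces interferences such as sodium-argon on copper-63, while rhodium corrects much of the general suppression.

Would the remaining error cancel against the calibrators? Not perfectly, because diluting them in water also dilutes their matrix, and zinc is harder to ionise than rhodium. Provided they receive the same digestion and final acid concentration, I'd roughly expect residual bias of a few percent to perhaps ten percent, which the corresponding control materials should reveal. That cannot erase a severalfold zinc difference. It matters more for the exact copper ratio, but reversing that would take opposing or matrix-specific errors totalling roughly 15–20%, which seems unlikely with acceptable controls.

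The real difference is the cells. Red cells contain around ten times the zinc concentration of serum or more, mostly in carbonic anhydrase, so excluding haemolysed sera is sensible. Copper is concentrated in plasma caeruloplasmin, and red cells contain somewhat less per volume.

I therefore expect whole-blood zinc to be about five to eight times serum zinc, roughly 4.5–7 mg/L against 0.7–1.1 mg/L. Whole-blood copper should be similar to or modestly below serum copper, roughly 0.7–1.1 mg/L against 0.8–1.3 mg/L, with a ratio around 0.8–0.9. Copper should correlate well within pairs, whereas zinc may correlate weakly because the whole-blood value mainly reflects red cells. I'd run the method as planned.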